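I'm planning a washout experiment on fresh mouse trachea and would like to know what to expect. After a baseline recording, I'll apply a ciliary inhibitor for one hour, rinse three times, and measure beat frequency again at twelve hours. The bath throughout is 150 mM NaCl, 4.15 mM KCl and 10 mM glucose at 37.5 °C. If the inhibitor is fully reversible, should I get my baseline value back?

You're defining recovery as a return to a value measured half a day earlier. That works only if the undisturbed system would still be there. Tissue outside the body can move to a new level by itself, and full recovery then means catching up with it.

In your bath, fully recovered tissue should overshoot. Untreated trachea starts in the low twenties of hertz, reaches about 30 by six hours, and is a little higher by twelve. The reason is unknown. You could mistake complete reversal for a rebound, or accept a return to baseline as recovery when it really marks a lasting deficit.

There's no need to enrich the solution. It sustains frequency for twelve hours without added calcium, magnesium or buffer. Keep the glucose too, since without it the rise of a third or more becomes a decline. The figures are too thinly supported to use as a correction, so take a second segment from each mouse through vehicle and the same three rinses. Call the inhibitor reversible if the treated piece matches that one at twelve hours.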